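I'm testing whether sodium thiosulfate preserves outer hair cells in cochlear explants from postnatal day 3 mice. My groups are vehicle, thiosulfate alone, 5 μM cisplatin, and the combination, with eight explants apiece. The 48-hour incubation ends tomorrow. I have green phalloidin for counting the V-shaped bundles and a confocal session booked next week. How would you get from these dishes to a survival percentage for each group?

You will need to see the cell bodies too. After cisplatin, some of those Vs are severed tops with nothing underneath, and even a cuticular plate is no guarantee of a cell. Including them can add a few points to survival, which matters if the rescue is small or looks complete.

1. Pair your phalloidin with myosin VIIa immunolabeling in another color, in all four groups.
2. Choose a 220 μm stretch one fifth of the way in from each end, and keep the two results apart.
3. Acquire z-stacks from the stereocilia to the bottoms of the cells. Scroll through them when scoring, because flattening can lend an isolated bundle the body next door.
4. Call a cell intact only when its bundle leads to its own labeled body. This is the step that matters most. Keep separate tallies of bodiless bundles and of bundleless bodies, which may be injured but alive.
5. Divide each group's average intact count by the vehicle average and multiply by 100.

Describe the result as cells intact at fixation, since staining cannot tell you whether they work or would have lasted.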